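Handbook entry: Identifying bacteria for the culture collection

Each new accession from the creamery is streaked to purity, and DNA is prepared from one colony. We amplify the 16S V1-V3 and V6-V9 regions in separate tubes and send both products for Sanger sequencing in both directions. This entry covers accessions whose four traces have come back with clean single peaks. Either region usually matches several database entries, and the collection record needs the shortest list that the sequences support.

Use both regions and keep the references that match both.

Adding a region can worsen resolution when a mixture model fits community read counts. Uneven amplification or erroneous reads can then draw in extra references, so single-region runs are needed for comparison. Here each region gives one consensus sequence from one organism. No counts are fitted, and requiring a second match can only shorten the list or leave it unchanged.

1. Trim the primers and poor-quality ends. Primer bases come from the oligonucleotide, and unreliable calls create false mismatches.
2. Assemble the forward and reverse reads for each region. Settle disagreements by inspecting the traces, because one wrong base can exclude the right reference.
3. Search both consensus sequences against the same release of a curated database, so that the identifiers are comparable.
4. Save every reference tied for the best match across the whole query. The order of tied hits says nothing about which is correct.
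5. Keep the references found on both lists, since both sequences belong to the same isolate. Note separately any entries too short to cover both regions, because missing sequence is not a mismatch.
6. If no reference is shared, check the tube labels and base calls. If those are sound, the isolate's sequence may be absent from the database.
7. Record all surviving references, their percent identities and the database release, so that the search can be repeated. If several species remain, report them all, because some species cannot be separated by 16S.

Enter the shared list in the collection record. There is no need to test whether one region alone would give a narrower answer.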